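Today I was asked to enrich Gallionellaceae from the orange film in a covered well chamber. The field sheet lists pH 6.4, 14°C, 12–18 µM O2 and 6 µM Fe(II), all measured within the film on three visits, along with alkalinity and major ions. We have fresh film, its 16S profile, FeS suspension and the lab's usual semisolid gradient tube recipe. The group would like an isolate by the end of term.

I first need to know whether the cells would see field concentrations where they grow. Semisolid tubes give a band with a few tens of micromolar oxygen at most and several micromolar Fe(II). That is a poor match for mats living near 100 µM of each. Those call for liquid medium, with an FeS-free shelf to keep sinking cells off the nearly anoxic plug. But this film lives at 12–18 µM O2, below the rough 25 µM guide, and its iron is low too. The usual tube fits, and its gel will hold the cells in place, so I will use it.

1. I will prepare medium matching the well's major ions, with 0.2 mM ammonium, 0.3 mM phosphate, vitamins and trace metals.
2. I will mix FeS suspension 1:1 with medium, add 1.3% agarose, autoclave it and set a flat plug in each tube.
3. I will autoclave an overlay containing 0.15% agarose, match its pH and alkalinity with bicarbonate and CO2, and pour it over the plugs, leaving air above.
4. Once gradients have formed, I will inoculate serial dilutions of the film vertically through the gel, keeping some tubes uninoculated.
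5. I will incubate them in darkness at 14°C for two weeks, or longer if growth is slow, watching for bands sharper than the rust in the blanks.
6. I will check O2 and Fe(II) at band depth, then harvest the bands and compare Gallionellaceae with total bacterial 16S copies by qPCR.
7. I will carry the best tube through three or four dilution series.

Agarose may support heterotrophs, so I will check purity by microscopy, organic-rich plates and sequencing. Finally, I will compare the isolate with the film's profile to see which lineage I caught.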